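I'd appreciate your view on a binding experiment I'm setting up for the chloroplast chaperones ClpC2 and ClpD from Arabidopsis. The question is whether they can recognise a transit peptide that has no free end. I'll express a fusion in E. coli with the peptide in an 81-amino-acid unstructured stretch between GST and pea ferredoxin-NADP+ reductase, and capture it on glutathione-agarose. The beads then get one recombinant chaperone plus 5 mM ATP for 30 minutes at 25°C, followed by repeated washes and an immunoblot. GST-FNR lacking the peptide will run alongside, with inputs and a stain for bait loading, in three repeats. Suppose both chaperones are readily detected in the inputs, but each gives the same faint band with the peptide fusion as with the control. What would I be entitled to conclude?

A pull-down detects complexes that form during the incubation and survive the washes. Some chaperone usually sticks to the agarose or the carrier proteins, so the evidence for recognition is the extra signal that appears when the peptide is present. Your GST-FNR control measures that background, the inputs show that each chaperone was supplied and is detectable, and the stain tells you whether comparable amounts of intact bait were on the beads.

With matched loading, the same faint band on both baits in three repeats is background binding. You would be entitled to conclude that neither ClpC2 nor ClpD shows detectable, specific binding to the transit peptide in this internal position under these conditions. The faint bands are not evidence of weak recognition, because they appear equally without the peptide.

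It is natural to wonder whether GST and FNR simply cover the peptide. An unstructured stretch of 81 residues would span roughly 28 nm if fully extended, and even as a loose coil it should leave much of the sequence exposed between the two folded domains. Simple burial is therefore an unlikely explanation. As with any washed pull-down, your conclusion concerns stable association, since fleeting contacts would be lost.

The result would fit a requirement for a free end, but that stronger claim needs a comparison showing that these chaperone preparations bind the same peptide when an end is available. To make it, run a bait with the peptide at a free terminus in parallel, such as the peptide followed by FNR and then GST, which preserves its natural N-terminal presentation. Clear binding to that bait, alongside background binding to the internal version, would support the idea that stable recognition needs an accessible end.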